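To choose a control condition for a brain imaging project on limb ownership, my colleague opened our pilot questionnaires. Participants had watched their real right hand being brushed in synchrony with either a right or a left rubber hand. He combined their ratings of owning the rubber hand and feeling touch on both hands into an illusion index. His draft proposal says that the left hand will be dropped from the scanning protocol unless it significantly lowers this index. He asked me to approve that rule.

This rule could discard a particularly useful control. A wrong-sided hand can reduce ownership while duplicated touch stays about as strong, which would help an imaging contrast separate the two. His index blends the changing rating with the steady one, making a real ownership difference harder to detect.

I asked him to decide from the ownership item alone. He should take each participant's right-minus-left difference, run a paired t-test and inspect the confidence interval, since a small pilot can miss a moderate effect. He should then calculate the touch difference and test ownership difference minus touch difference against zero.

If ownership falls, the left hand remains a good candidate, however high its touch ratings are. Before attributing a brain contrast specifically to ownership, though, he needs an equivalence test on touch, because there is little evidence so far that it is fully preserved. He should also budget for this being a subtle control. Ratings alone need around 25 people, and the imaging outcome needs its own power calculation.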